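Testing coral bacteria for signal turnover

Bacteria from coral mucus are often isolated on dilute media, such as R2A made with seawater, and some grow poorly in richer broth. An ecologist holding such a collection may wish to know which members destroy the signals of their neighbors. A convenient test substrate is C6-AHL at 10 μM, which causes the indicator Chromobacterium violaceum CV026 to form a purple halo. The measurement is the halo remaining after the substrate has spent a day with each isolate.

Growth and testing require different liquids. Seawater R2A alone can erase the halo, so adding substrate straight to the cultures can make inactive strains appear active. The mechanism is unsettled, and buffering may not suffice.

First verify that AHL incubated in sterile phosphate-buffered saline (PBS) gives a strong halo. Grow each isolate in its usual medium, pellet 0.5 mL, and replace all the liquid with 0.5 mL of PBS containing 10 μM C6-AHL. After overnight shaking at 30°C, compare the supernatant's halo with that of an identically incubated cell-free control.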